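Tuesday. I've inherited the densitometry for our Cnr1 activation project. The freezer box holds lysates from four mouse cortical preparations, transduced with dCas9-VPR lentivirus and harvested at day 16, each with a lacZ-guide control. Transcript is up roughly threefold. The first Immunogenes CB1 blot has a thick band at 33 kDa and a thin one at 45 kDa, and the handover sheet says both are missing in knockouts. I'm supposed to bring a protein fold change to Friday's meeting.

What should I box? The knockout only tells me that both bands require Cnr1. With activation, I expect 45 kDa to climb two- to fivefold and 33 kDa to sit still, so the thick band would bury the effect, alone or pooled.

I'll commit to 45 kDa now. I need a dilution series for linear exposures, then each band corrected for loading and divided by its own control average. Both go on the slide. Other labs' findings are mixed, so I'll also test leftover lysate with the Cayman antibody.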